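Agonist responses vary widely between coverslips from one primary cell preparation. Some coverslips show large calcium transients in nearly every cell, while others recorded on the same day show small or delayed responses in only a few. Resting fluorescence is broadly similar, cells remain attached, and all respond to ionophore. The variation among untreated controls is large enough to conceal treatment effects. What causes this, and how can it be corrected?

The likeliest cause is uneven cell density between coverslips, which changes the state and receptor expression of primary cells. Sparse mouse cardiac fibroblasts, for example, become myofibroblast-like within days and respond weakly to angiotensin II, though other cells may behave differently. Ionophore bypasses receptors, so it won't reveal this. Count the cells, remix the suspension before seeding each coverslip, keep coating and seeding area identical, and record fields of similar confluence. If cells are scarce, keep local density up by letting them attach in a small central drop before adding the remaining medium.

Next comes agonist delivery, especially given the delays. Fix the bath volume, flow and inlet position, or add an equal volume of twice-concentrated agonist. Third is drift during the day, as loaded cells wait or agonist deteriorates. Stagger loading so every coverslip has the same timing and temperature, and use fresh dilutions. Rinse gently, since shear releases ATP and can desensitise cells.

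To distinguish these, plot your existing responses against cells per field and recording order, then check delivery by adding fluorescein in place of agonist. On a weak coverslip, try a saturating dose of fresh agonist. A full response suggests delivery or sensitivity, while continued failure points towards cell state.

If variation remains, interleave controls and treatments in random order, use at least three coverslips per condition, and compare within each preparation, counting preparations as your replicates. Report the fraction responding separately from amplitude, and avoid doses near threshold, where small differences have large effects.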